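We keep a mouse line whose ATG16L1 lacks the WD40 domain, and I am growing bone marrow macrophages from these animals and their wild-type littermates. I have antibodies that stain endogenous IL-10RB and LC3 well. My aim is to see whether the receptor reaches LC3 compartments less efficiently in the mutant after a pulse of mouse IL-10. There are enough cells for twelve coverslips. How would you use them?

Your wild-type reference would receive only IL-10, a condition in which IL-10RB barely coincides with LC3. A fixed image reflects roughly arrival rate multiplied by residence time, so a fleeting visit could leave no visible signal for the mutant to lose.

Spend most coverslips on cells pretreated with bafilomycin A1. You may know it as an inhibitor of LC3-associated phagocytosis in macrophages, but sharing a WD40 requirement does not make the receptor readout equally sensitive.

Per genotype, assign two coverslips to one hour of 100 nM drug, two to two hours, one to drug without cytokine and one to cytokine alone. Stimulate with 50 ng/ml IL-10 for 30 minutes, maintaining the drug in pretreated wells. Fix in 100% methanol at −20°C for five minutes. Record each cell's receptor vesicle count and the fraction carrying LC3, using a displaced channel as the chance baseline.

Support comes from engineered cells with ectopic LC3B, so treat this as a pilot. Repeat the shortest pretreatment that distinguishes the genotypes in further mice.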